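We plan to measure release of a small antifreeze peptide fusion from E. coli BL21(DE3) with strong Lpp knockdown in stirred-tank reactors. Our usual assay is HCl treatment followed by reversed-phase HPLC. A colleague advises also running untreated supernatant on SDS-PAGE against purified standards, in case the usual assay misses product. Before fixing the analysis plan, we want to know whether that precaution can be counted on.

Yes. A gel of untreated supernatant avoids preparation losses, and in comparable CASPON-SST cultures it reveals peptide that HPLC often misses almost entirely. Whether HPLC misses our fusion is unknown, so we will compare both on early, middle and late samples.

Unacidified, unfiltered supernatant will be heated in SDS buffer and run beside purified standards and a same-age uninduced knockdown control to expose overlapping host bands. Intact-band micrograms, read within the linear range, divided by original supernatant microliters will give g/L. If HPLC agrees, we will use it. If it reads low, we will report gel estimates.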